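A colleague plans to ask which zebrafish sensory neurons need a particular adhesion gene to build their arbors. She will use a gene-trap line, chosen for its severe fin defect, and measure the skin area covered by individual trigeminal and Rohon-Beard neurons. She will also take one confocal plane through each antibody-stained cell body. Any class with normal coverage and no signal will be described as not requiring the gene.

The plan can find defects, but it needs a deletion to support a claim that a class is spared. A severe fin phenotype does not establish complete loss of function in neurons.

The precedent is Sema6a in mouse retina. Its LacZ trap disrupts ON starburst cells and leaves OFF cells apparently normal, while germline deletion removes nearly half of OFF arbor area. Leftover activity is the probable reason, but the alleles were not compared under matched conditions. Whether this fish line behaves similarly needs its own test.

She should establish a heritable deletion and verify protein loss on a western blot with a validated antibody and positive control. She should then measure trap homozygotes, deletion homozygotes and wild types of the same background and stage, labeled identically.

The single plane also needs replacing, since retinal cells can appear negative centrally while carrying protein near their dendrites. She should image whole cells and recheck negatives across development by tagging or single-cell RNA sequencing.

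I recommend keeping the trap if it matches the deletion, and switching if the deletion's defects are stronger.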